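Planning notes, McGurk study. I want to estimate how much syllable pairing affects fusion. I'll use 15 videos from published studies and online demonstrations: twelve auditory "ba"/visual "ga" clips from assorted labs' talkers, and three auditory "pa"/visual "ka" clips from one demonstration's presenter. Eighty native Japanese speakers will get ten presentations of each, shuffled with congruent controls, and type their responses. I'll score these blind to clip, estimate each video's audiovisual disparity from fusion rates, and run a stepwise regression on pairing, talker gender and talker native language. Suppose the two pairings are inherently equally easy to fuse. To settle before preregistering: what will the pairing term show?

All three pa/ka clips come from one presenter, who supplies no ba/ga clips, so pairing is inseparable from that person's articulation and recording. Could this be negligible? Talkers range from rarely to almost always eliciting fusion, so no. Eighty listeners only measure this presenter more precisely, and gender and native language won't absorb individual differences. The regression will also treat three related clips as independent. I need several talkers each recording both pairings, with talker as a random effect.

As designed, the pairing term will show how this presenter differs from the other talkers. It could go either way, and could well be significant despite no true syllable effect.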